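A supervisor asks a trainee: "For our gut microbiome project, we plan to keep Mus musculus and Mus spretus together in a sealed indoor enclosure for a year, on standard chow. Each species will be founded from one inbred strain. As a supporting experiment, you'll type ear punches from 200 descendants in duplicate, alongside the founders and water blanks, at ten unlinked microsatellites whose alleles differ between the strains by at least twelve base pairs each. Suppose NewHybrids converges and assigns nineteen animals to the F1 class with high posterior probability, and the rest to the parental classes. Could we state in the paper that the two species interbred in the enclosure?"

The claim depends on whether anything other than interbreeding could produce those nineteen genotypes. Hybrid assignment becomes difficult when the parental populations share alleles or their allele frequencies are poorly known. Here each species comes from one inbred strain, we type the founders, and all ten loci distinguish them. An F1 should carry one allele from each strain at every locus, which we can see in the traces without relying on the software's priors.

I considered stutter and sizing error, but a gap of at least twelve base pairs makes either a poor imitation of a second allele, especially ten times over. Primers developed in musculus can fail in spretus, but the founders would reveal that, and dropout would hide hybrids by making heterozygotes look homozygous. Mixed DNA from the two species could resemble an F1. However, reagent contamination would show in the blanks and parental animals, and a pipetting accident should not recur in the duplicate. Carryover on the punch could recur, but a trace against a whole piece of ear would give faint extra peaks, hardly nineteen convincing F1 profiles.

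The biology raises no objection either. These species are known to cross in captivity, giving fertile daughters and sterile sons. The absence of backcrosses could reflect the hybrids' ages or breeding success. A first backcross has only about a one in a thousand chance of being heterozygous at all ten loci, and would itself require interbreeding anyway. Finally, the enclosure is sealed and the founders are typed as pure strains, so there is no credible outside source of hybrids.

So yes, with the duplicates agreeing and the controls clean, we could state that the two species interbred in the enclosure. The risk of that being wrong is negligible, and I would run the typing as planned.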